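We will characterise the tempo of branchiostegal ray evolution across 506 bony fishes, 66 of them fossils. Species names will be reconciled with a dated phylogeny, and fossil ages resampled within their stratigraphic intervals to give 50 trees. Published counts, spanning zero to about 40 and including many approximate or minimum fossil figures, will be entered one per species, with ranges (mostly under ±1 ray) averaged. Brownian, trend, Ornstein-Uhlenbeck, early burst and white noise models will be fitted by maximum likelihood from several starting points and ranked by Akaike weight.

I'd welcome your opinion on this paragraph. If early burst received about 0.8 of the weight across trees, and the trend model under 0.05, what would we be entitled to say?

You could say that early burst is the best supported of the five models, consistent with ray number evolving quickly in early bony fishes and more slowly afterwards. A weight of 0.8 is four times that of the other models combined, which is moderate support, and agreement across trees would show that it survives uncertainty in fossil ages. A steady directional trend at a constant rate would be a comparatively poor description, although individual lineages may still have lost rays.

Could using one count per species produce this ranking? Variation of about one ray is small against a span of 40, and noise among the 440 living species resembles recent change, favouring Ornstein-Uhlenbeck or white noise over early burst. Fossil errors could add apparent early change, but to create the pattern they would need to rival the differences among early lineages, which counts off by a few rays are unlikely to do. The single values are therefore reasonable. Report the slowdown with its rate-decay estimate and the spread of weights across the 50 trees.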